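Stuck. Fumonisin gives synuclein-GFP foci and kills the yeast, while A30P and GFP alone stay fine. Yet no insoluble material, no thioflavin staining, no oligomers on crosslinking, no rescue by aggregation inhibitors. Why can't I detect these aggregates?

Quite possibly there are no aggregates to detect. My best bet is a general trafficking defect, with the foci being clusters of vesicles coated with synuclein. In yeast, synuclein foci are known to correspond to accumulations of stalled transport vesicles. Fumonisin inhibits ceramide synthase, and can make even harmless membrane-anchored GFP form foci and turn toxic.

That would explain all four negatives. A30P is also a strong clue, because it binds membranes poorly but can still aggregate in vitro. Like free GFP, it barely loads trafficking, so neither shows that the effect is specific to synuclein.

I'd test this in the following order:

- Fuse the last nine residues of Ras2 or Ste18 to GFP's C terminus and express it at synuclein's level, confirming that it reaches the plasma membrane harmlessly without drug. Score foci at six hours and growth at three days, relative to untreated cells. Similar responses suggest a general defect, though not necessarily the same mechanism. Only an excess with synuclein might be specific.
- Image the foci with red-tagged Ypt1, Sec4 or Snc1, and use FM4-64 separately for endocytic compartments. Overlap would be your quickest evidence for membrane clusters.
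- Float a detergent-free lysate through a density gradient, with and without 1% Triton. Membrane-bound synuclein should float and largely lose that behavior in detergent, whereas protein aggregates stay low.
- Overexpress Ypt1 and check for accumulation of the ER form of carboxypeptidase Y. Rescue of both growth and processing would tie the toxicity to trafficking, although failure wouldn't exclude a later block.
- Use thin-section electron microscopy, ideally with immunogold or correlated fluorescence, to see directly whether the foci contain vesicles.

If no membranes turn up, consider liquid-like condensates, which would dissolve on lysis. Fusion of foci and rapid FRAP recovery would fit, although membrane-bound protein can also exchange quickly. Labile oligomers are less likely, but run preformed fibrils spiked into lysate through your solubility and thioflavin assays to confirm that those negatives are meaningful.

Also blot for synuclein with and without drug, alongside A30P, because foci and toxicity depend steeply on expression. Then try myriocin at a dose that cells with free GFP tolerate. If it mimics fumonisin, as I'd expect, sphingolipid depletion is the likely trigger. If it rescues, suspect the sphingoid bases that accumulate behind the fumonisin block.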